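If tumours grow no faster after helper T cells are depleted, were those cells useless? Not necessarily. The depleting antibody recognises CD4, and can itself restrain a mouse myeloma, probably because that tumour displays CD4 as well. This can mask the lost protection. Whenever a selecting marker reaches an unsuspected population, the result blends two groups under one name.

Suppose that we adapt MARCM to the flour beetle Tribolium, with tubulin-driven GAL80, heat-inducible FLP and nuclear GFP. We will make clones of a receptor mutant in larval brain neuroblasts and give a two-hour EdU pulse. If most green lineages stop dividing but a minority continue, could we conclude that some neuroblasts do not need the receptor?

GFP does the selecting here, and the unsuspected population would be lineages that never recombined. In the Drosophila larval central brain, intact tub-GAL80 often falls heritably silent, creating heterozygous imitations of mutant clones. Beetles may or may not do likewise, but such lineages would keep dividing and suggest receptor independence. Before drawing that conclusion, do the following.

1. Count clones per lobe, including empty lobes, in unshocked siblings and heat-shocked larvae lacking FLP. Clones in the latter would point to labelling without FLP recombination.
2. Genotype every clone, blind to EdU, by loss of a GAL4-independent marker distal to the FRT on the GAL80 arm.
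3. Report the failures, and recalculate the dividing fraction among verified mutants alone.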